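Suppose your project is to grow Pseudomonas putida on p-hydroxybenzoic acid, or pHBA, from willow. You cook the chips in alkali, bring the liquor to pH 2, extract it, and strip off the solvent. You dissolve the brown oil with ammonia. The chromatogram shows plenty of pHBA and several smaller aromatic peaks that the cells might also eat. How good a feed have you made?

It may be a poor one. Other acids in that oil also take up base, so you can deliver four ammonium ions with each pHBA, and inhibition can cost more than those extra aromatics provide. Extract with ethyl acetate around pH 5.5 instead. Wash the pHBA back into many portions of plain water, concentrate them, and only then neutralize. Now divide moles of ammonium by moles of pHBA. You want about one. This rests on slim experience with poplar, so check recovery from willow and test your organism's own ammonium tolerance.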